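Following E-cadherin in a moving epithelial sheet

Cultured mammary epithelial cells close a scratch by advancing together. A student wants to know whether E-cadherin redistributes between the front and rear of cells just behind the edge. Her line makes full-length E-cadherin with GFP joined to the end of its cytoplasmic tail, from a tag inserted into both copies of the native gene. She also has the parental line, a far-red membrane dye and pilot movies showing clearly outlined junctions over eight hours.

Cadherin reporters need special engineering when they are overexpressed on top of a cell's own supply. Extra full-length protein can stop movement, and a nonadhesive version that retains its tail can act as a dominant negative, probably by competing for catenins. In that setting, one deletes EC2–EC4 and replaces the tail with the fluorophore.

Here the tag is in the native gene, so there is no added pool of tails. The fluorescent molecules are the cell's working E-cadherin, and they need both their ectodomain and their tail. The student should use the full-length fusion as it stands.

1. Make the routine checks for any knock-in. Compare protein abundance, junctional staining and scratch closure with the parental line, and confirm that the fusion has the expected size.
2. Grow a confluent sheet, scratch it, rinse away debris and apply the membrane dye.
3. Record both channels at fixed settings, with frames close enough to resolve individual advances. Avoid saturated pixels and keep the illumination low.
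4. Subtract background and outline cells using the dye. Distinguish surface fluorescence from signal in the Golgi and vesicles. Because a junction contains cadherin from two cells, apply one consistent rule for assigning shared borders.
5. Cut each outline into three equal lengths along the direction of travel. For each region, calculate its share as regional fluorescence divided by whole-cell fluorescence.
6. Summarize stationary and advancing periods separately. Apply the same calculation to the dye, to see whether an apparent enrichment merely reflects more membrane.
7. Repeat with independent cultures, and treat each culture as a replicate.

These measurements describe cadherin made under its own regulatory control, which is the preferred basis for quantifying localization. Truncating the protein in this line would damage the very junctions she wants to observe, while adding a truncated copy would give only an indirect view of something she can already see directly.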